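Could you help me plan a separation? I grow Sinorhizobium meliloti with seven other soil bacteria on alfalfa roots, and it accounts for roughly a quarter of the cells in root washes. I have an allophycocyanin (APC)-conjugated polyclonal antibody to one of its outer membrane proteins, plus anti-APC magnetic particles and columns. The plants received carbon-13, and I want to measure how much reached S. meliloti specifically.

Most people would label the cells, run the column and add washes if the eluate looked dirty. However, other species can be physically attached to the target, so they stay through the washes and contribute their carbon to your measurement. A second column is unlikely to help. A short trypsin digestion after bead binding can release them without losing fluorescence or capture.

Try this on a spare root wash first.

1. Stain with your antibody for 15 minutes at room temperature, then wash, spinning at 13,000 × g for 5 minutes.
2. Take up the pellet in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Add 10 µL anti-APC particles and leave for 15 minutes at 4 °C.
3. Wash in separation buffer with the same spin. Draw off all the liquid, as leftover serum blocks trypsin.
4. Suspend the cells in about 500 µL of 0.25% trypsin-EDTA and hold at 37 °C for 15 minutes. This is the step that detaches the neighbours.
5. Apply to a conditioned column in the magnet, collect the flow-through, and wash three times with separation buffer.
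6. Remove the magnet and elute with 500 µL buffer.

Support for this approach rests on one Lactobacillus strain and one antibody, so your protein could be more easily cleaved. Leave half of the labelled pilot undigested and compare both fractions from each half by cytometry. Gate with pure cultures, since polyclonals can weakly stain other species, and confirm surface fluorescence under the microscope. Digestion should reduce dark events in the eluate without costing target cells. If you lose target, cut the incubation time.

Plate and sequence the eluate as well, because the cytometer reads a target with its passengers as one positive event. Finally, process an unenriched pure culture identically, bearing in mind that the beads and antibody add carbon of their own.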